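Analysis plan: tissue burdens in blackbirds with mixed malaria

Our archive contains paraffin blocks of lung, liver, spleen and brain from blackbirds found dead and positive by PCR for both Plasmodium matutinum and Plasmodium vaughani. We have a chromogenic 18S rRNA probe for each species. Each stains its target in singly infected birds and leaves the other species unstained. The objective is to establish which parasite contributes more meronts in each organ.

Every block will receive a genus-wide Plasmodium probe, on a section cut between those for the two species probes. Despite their controls, the species probes may miss meronts in mixed infections, and dividing by their sum would favour the better-detected parasite. Losses are inconsistent between birds, so checking a subset is insufficient.

We will count meronts per unit area in matching regions, excluding blood stages, to obtain A (P. matutinum), B (P. vaughani) and G (genus). For each organ we will report A/G, B/G and the unassigned fraction, 1 − (A + B)/G. Replicate genus sections will define sampling variation.

Where A + B agrees with G, we will use A/(A + B). A clear excess will prompt checks for cross-hybridization or weak genus staining. Where it falls short, the P. matutinum share will be given as A/G to 1 − B/G, without reallocating unassigned meronts. Predominance requires a lower bound clearly above half.

These unvalidated bounds assume that the genus probe detects both species equally and that no third is present. We will not infer competition.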